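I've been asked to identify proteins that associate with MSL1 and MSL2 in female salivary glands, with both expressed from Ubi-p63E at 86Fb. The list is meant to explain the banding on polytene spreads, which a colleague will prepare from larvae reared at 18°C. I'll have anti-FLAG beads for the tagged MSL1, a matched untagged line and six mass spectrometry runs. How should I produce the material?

Sticky background proteins are the obvious worry, but the untagged line will reveal those. What remains open is that my animals must represent someone else's, and nobody has specified how mine will grow. Matching genotypes fixes the number of gene copies, but the amount of protein can still move with the environment. Since binding depends on concentration, the set of partners can move too.

By habit I'd grow bulk cultures at 25°C. If those contain less bait than the larvae on the slides, weak associations could drop off my list. I might then dismiss the very factor that accounts for the fainter bands.

I couldn't have reasoned out the direction, and GAL4/UAS would have pointed me the wrong way. With Ubi-p63E at 86Fb, females carry more MSL1 and MSL2 at 18°C than at 25°C. The size of the difference is unsettled, as is whether it arises in transcription, translation or stability. Its effect on the partner list is only my suspicion.

I'll therefore grow both tagged and untagged lines at 18°C, at my colleague's copy number, and allow roughly twice the usual time. Three independent rearings of each will fill the six runs. Before the pull-downs, I'll blot female glands for both proteins against a twofold dilution series, with wild-type male glands alongside. Two Ubi-driven copies can already give about three times the normal male level of MSL1, and cooling may add to that. If space forces me to use 25°C, I'll blot both rearings and ask for the key bands to be confirmed on 25°C spreads.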